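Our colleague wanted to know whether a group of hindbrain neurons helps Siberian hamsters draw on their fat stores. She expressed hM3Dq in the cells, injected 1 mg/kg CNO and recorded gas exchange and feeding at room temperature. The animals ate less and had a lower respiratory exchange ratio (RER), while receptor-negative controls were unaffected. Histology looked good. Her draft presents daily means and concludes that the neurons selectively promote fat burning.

The conclusion is premature. Driving brainstem neurons this hard can produce a torpor-like state, and a cool, metabolically suppressed hamster would also eat little and rely on fat. Her controls and histology cannot exclude this, because the intended neurons would be causing it.

She should first replot energy expenditure hourly, since a brief dip vanishes in a daily mean. With gases in ml/h, kcal/h equals (3.941 × VO2 + 1.106 × VCO2)/1000. She should also calculate fat oxidation in mg/h as 1.67 × (VO2 − VCO2), because fat's share can rise without more being burned.

The essential revision is to compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg, recording expenditure throughout and body temperature beforehand and at 2 and 24 hours. Her claim should rest on the lowest effective dose that spares both. This range comes from one mouse circuit, so she must establish the hamster threshold herself. Until then, the draft should give the dose and reductions and say that torpor-like suppression was not excluded.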